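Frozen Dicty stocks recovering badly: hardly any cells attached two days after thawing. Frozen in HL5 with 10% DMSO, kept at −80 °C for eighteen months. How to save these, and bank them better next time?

They have probably lost viability at −80 °C, but a few survivors are enough. Keep the dishes at 22 °C, replace the medium gently, and give them another week or two.

Meanwhile, thaw another vial quickly, dilute it into HL5 and spin out the DMSO. Put half in HL5 without selection and half on SM agar with Klebsiella, which often rescues poor stocks. Expect plaques in four to seven days, then pick their edges into HL5 with penicillin and streptomycin and verify the strain. Failing that, reorder from the Dicty Stock Center.

Next time, freeze log-phase cells at about 10 million per ml in cold HL5 with 10% DMSO, cooling at 1 °C per minute. Move them to liquid nitrogen the next day, and test one vial before discarding the culture.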